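In a flask of salts and glucose, nitric oxide lets most E. coli survive the antibiotic imipenem. In rich broth it barely helps. Killing seems to need an energized membrane, and broth probably lets cells maintain one even while nitric oxide hinders respiration.

Laser flashes, likewise, may do nothing to ordinary mice, yet increase their movement under the dopamine blocker raclopride, possibly by waking drowsy animals. The mechanisms differ, but each influence looks negligible until a second condition accompanies it.

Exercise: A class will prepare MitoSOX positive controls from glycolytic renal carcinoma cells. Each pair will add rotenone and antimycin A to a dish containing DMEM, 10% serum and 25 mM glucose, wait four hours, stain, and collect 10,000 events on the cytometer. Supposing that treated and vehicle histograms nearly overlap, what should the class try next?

Solution: Only one challenge is applied, against a generous background. If a response needs two, such a test will miss it. Glucose here resembles the broth, probably supplying ATP and protective NADPH, and the inhibitors resemble flashes given without raclopride. Students might wrongly blame their staining. The bacterial recipe cannot be copied, however, because its lean medium still contains glucose.

For these cancer cells, withdraw the glucose itself. Neither withdrawal nor the inhibitors may do much alone, while the pair can increase MitoSOX greatly. This has not held in every laboratory, so divide four conditions among the class: vehicle and inhibitors, each with and without glucose. Rinse twice with warm PBS, keep glutamine and cystine normal, and use dialyzed serum. Give 0.5 µM rotenone and 100 µM antimycin for 4–6 hours, then compare median fluorescence among viable cells.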